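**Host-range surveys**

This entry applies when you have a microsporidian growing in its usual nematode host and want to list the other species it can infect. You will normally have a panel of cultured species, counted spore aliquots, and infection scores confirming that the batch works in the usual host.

Use newly purified, never frozen spores before calling any species uninfected.

1. Keep live parasite cultures and have larvae ready, so that spores need not wait.
2. Purify, filter, count and plate equal doses on one day, because no safe storage period is established.
3. Repeat negatives from frozen stock even if the permissive control passed, because storage at −80°C can abolish infection of marginal hosts alone.
4. Before relying on storage, compare one preparation fresh and stored on your least susceptible host at matched doses, because evidence for the effect is limited.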